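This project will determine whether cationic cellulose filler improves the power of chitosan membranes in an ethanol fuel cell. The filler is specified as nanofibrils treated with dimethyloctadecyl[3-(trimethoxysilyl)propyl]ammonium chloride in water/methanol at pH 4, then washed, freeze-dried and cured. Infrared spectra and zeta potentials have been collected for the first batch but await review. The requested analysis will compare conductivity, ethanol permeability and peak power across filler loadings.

We will establish that the filler is cationic before casting any membranes. Washing after pH 4 treatment can remove essentially all the silane ahead of the cure, probably because little has condensed. We could otherwise attribute the effects of plain cellulose to positive charge.

A batch will qualify only if, after ethanol washing, it has a positive zeta potential and added bands near 2850 and 1467 cm⁻¹ relative to untreated fibrils.

Failed batches will be replaced, and all new batches made, at pH 8. Silane at about 60 mmol/g will be hydrolyzed for two hours, then stirred with fibrils in 2:1 water/methanol for 24 hours at room temperature. Water washing, freeze-drying and an hour at 110 °C will follow.

Membranes containing qualified filler will be compared with unfilled chitosan and with untreated fibrils at matched loadings. Because pH 8 also produces aggregates, electron microscopy will accompany each comparison. We will analyze the three outcomes separately, since the filler may reduce ethanol permeability while leaving conductivity unchanged and lowering power.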